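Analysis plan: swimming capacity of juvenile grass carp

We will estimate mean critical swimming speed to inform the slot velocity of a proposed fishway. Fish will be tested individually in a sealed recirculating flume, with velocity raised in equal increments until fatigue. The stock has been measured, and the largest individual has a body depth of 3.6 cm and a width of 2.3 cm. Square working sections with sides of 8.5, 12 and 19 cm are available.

The primary estimate will use the 19 cm section. Blockage, calculated as π × depth × width / 4 divided by section area, is about 2% there.

We will exclude the 8.5 cm section. Although its 9% blockage satisfies convention and leaves the tail free, we would expect speeds nearly a quarter too low, with solid-blocking correction closing only about a fifth of that shortfall.

If pump capacity forces us to use 12 cm (4.5%), results will remain provisional until checked against size-matched fish at 19 cm, because staying under 5% is a precaution with no direct validation.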